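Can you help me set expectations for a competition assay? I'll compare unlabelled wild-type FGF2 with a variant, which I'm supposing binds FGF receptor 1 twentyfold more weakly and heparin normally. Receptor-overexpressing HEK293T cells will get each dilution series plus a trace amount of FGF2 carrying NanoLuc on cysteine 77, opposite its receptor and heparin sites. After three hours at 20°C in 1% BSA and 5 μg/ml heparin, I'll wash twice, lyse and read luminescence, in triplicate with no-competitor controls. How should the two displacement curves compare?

In a competition assay, the tracer reports how many receptors the unlabelled protein has left available. For competition at one site near equilibrium, the midpoint is IC50 = Ki × (1 + [tracer]/Kd), where Ki belongs to the competitor and Kd to the tracer. At trace concentrations, the bracket is close to one, so each IC50 approximates that competitor's own dissociation constant under your conditions.

NanoLuc, at about 19 kDa, is slightly larger than FGF2, so it is natural to wonder whether it hinders binding. However, it is attached on the face away from the receptor and heparin sites, where obstruction is unlikely. More importantly, both competitors are unlabelled and are measured against the same tracer, so its affinity cancels from the ratio of their IC50 values. A tracer that bound severalfold more weakly would give fewer counts but the same separation between curves. It would have to lose nearly all specific binding to spoil the comparison, and NanoLuc is bright enough to leave a wide margin.

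The soluble heparin suppresses binding to cell-surface heparan sulfate and supports receptor binding, and it acts equally on both proteins because their heparin affinities match. Three hours at 20°C should allow a reasonable approach to equilibrium while limiting internalisation.

You should therefore see two roughly parallel sigmoidal curves on a logarithmic concentration axis, with the variant shifted about twentyfold, or 1.3 log units, to the right. If wild type has an IC50 of 1 nM, for example, expect about 20 nM for the variant. Both should start at the no-competitor signal and fall to the same nonspecific background. Extend the variant series to roughly 2,000 times the wild-type IC50 to define its lower plateau, fit the curves with shared top and bottom values, and report the IC50 ratio as the relative affinity.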